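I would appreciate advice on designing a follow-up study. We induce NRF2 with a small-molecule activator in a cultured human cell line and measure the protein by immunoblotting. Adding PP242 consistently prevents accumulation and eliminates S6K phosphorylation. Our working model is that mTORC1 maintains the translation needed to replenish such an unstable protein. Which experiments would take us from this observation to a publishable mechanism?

Your first priority is to reproduce the block by inhibiting mTOR another way. The S6K result confirms that mTORC1 was inhibited, but neither that nor NRF2's instability explains the missing band. In HEK293T cells, induction can be sensitive to PP242 yet withstand Torin1, rapamycin and nutrient withdrawal. This rests on limited blotting, and experience elsewhere is mixed, so check your own line and activator.

Set up vehicle, PP242, Torin1 at 250 nM, rapamycin at 20–100 nM, and serum and amino acid deprivation. Give each about four hours with or without activator, keeping oxygen the same throughout.

Torin1 is the decisive arm, since it targets the same active site with different chemistry. Adjust it and PP242 until phospho-S6K and phospho-4E-BP1 fall comparably. Subtract each arm's normalized NRF2 baseline from its activated value, then test those differences against vehicle's.

If the block belongs to PP242 alone, report it as probably off-target. If Torin1 shares it, seek genetic confirmation. Only afterward should you examine synthesis, using 10 μM MG-132 for three to four hours with and without inhibitor.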